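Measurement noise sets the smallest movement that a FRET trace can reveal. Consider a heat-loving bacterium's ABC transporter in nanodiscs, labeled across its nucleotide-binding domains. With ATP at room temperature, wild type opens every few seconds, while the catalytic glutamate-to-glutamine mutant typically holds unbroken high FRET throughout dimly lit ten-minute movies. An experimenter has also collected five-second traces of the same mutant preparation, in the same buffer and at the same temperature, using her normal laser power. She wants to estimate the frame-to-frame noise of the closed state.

Calculate the scatter within each trace before combining molecules, because pooling all frames would add differences between molecules to the noise. Subtract background, apply the usual channel corrections, and cut each trace before bleaching. For its n efficiency values, compute s² = Σ(E − mean E)²/(n − 1). Average these variances with weights n − 1 and take the square root.

This calculation assumes that the molecule stays closed. The assumption is unsafe when it rests only on a structure or histogram, since some glutamate-to-glutamine mutants reopen as readily as wild type. One must then measure occupancy and dwell times, testing vanadate-trapped wild type as well. Here the long movies already show closure lasting many minutes under the same conditions, far beyond both the wild-type dwell and the five-second window. The mutant is a suitable reference, and no second trap is needed.

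She can therefore report the calculated standard deviation as the closed-state noise, together with the frame time, laser power and mean photon count, on which it depends.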